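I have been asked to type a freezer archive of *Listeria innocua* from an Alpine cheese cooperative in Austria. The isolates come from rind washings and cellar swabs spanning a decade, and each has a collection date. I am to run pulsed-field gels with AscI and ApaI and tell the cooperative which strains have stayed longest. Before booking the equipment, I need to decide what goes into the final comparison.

The usual first move would be to filter my spreadsheet for isolates with both profiles. But some Austrian dairy types give only the AscI pattern, and they include common ones that recur for years. That filter could delete the answer to the cooperative's question.

If the ApaI failure is built into those strains, as seems likely, any gaps I get should gather in particular AscI types across runs. I'll tabulate them both ways. Then I'll cast fresh plugs from a few, wash them well, and digest with each enzyme alongside a control I know ApaI cuts. An uncut control sends me back to fix the procedure and repeat. Good patterns all round mean I use fresh plugs and both enzymes.

If just those isolates fail ApaI a second time, I'll begin by trying AscI for the whole archive. They get the note "ApaI non-typeable", which I mustn't read as identity, since different sequence types share it. I'll work out the longest stays with and without them. Every good AscI pattern goes into my final comparison.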